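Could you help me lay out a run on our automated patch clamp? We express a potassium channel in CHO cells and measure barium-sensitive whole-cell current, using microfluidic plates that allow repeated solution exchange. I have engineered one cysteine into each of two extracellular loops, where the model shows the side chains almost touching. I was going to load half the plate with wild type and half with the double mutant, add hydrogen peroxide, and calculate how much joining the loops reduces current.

An engineered cysteine needs no partner to make a channel sensitive to peroxide. Oxidation of that thiol alone can remove substantial current, and DTT may not restore it. Your layout would count any such loss as an effect of joining the loops.

Divide the plate among four constructs instead: wild type, each single mutant and the double. Give each construct three protocols in separate wells.

The first is 10 mM DTT for two to five minutes. A change restricted to the double points to bonds that formed in culture. In that case, reduce and wash before adding oxidant.

The second is your best prospect for a clean number. Deliver 1 µM copper sulfate for about 40 seconds, wash, and deliver 10 mM DTT for one minute. This can connect the cysteines while leaving control currents intact. The conditions come from a single ENaC pair in oocytes, so pilot them on your wild type, and confirm that your fluidics end the pulse promptly. Look for a double-specific change that remains after washing and lifts with DTT.

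The third is 0.045% peroxide for three minutes, a one-minute wash and two minutes of DTT. Include DTT in the single-mutant wells, because irreversible loss beyond wild type's identifies the side reaction.

For every well, calculate R as barium-sensitive current after oxidant divided by that before. Then use the construct means:

R_expected = R_single1 × R_single2 / R_wildtype

Inhibition from linking = 1 − R_double / R_expected

Quote the reagent with the least disturbed controls. Peroxide is fine if both singles track wild type. If it needs a large correction, check against copper, since the formula assumes independence while the two reactions compete for thiols.

Present this as a whole-cell effect, because linking may be incomplete. Avoid calling the copper product a proven disulfide, as DTT would also remove bridging copper.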